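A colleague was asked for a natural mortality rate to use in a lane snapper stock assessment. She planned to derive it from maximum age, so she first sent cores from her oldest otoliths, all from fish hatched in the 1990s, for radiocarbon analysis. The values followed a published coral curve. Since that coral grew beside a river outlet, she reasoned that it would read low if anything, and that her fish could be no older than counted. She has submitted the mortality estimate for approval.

Hold the estimate until the coral's level has been checked. A riverside colony can read above local fish, so location cannot supply the sign. Cores matching a high curve imply underestimated longevity, which inflates natural mortality and can make harvest advice too generous. Measure Δ14C in 25 to 30 regional archived otolith edges, dated from capture records and spanning the birth years. Then calculate age error ≈ −(coral Δ14C − edge Δ14C)/|slope|. An excess around 5‰ hides about two years. Retest the ages against the edge regression before recalculating mortality.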